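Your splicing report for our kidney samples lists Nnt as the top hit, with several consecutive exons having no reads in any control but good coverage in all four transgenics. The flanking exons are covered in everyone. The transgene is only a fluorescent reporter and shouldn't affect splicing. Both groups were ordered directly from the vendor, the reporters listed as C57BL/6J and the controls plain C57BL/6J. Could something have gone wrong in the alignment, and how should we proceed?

Your alignment is probably fine. C57BL/6J mice carry a deletion of Nnt exons 7 to 11, which gives exactly the pattern in your controls and looks like exon skipping to splicing software. The surprise is that your reporters have at least one intact copy. They most likely have C57BL/6N or mixed ancestry despite the listing.

Open the alignments in IGV and check that the missing exons match, with control reads joining exon 6 to exon 12. Then run the standard three-primer Nnt PCR on DNA from every animal, using leftover kidney if necessary. Ask the vendor for the line's backcross history, and send two or three samples per group for a SNP panel that distinguishes 6J from 6N. If the reporter sits near Nnt on chromosome 13, the intact allele could have travelled with it through backcrossing.

If confirmed, report Nnt as a genotype difference. Simply dropping it won't fix the comparison, because it affects mitochondrial redox balance, and other background variants could explain further hits. To isolate the reporter's effect, cross it to 6J and compare carriers with noncarrier littermates matched for Nnt. Bought 6N controls are a quicker option if the panel shows essentially pure 6N.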